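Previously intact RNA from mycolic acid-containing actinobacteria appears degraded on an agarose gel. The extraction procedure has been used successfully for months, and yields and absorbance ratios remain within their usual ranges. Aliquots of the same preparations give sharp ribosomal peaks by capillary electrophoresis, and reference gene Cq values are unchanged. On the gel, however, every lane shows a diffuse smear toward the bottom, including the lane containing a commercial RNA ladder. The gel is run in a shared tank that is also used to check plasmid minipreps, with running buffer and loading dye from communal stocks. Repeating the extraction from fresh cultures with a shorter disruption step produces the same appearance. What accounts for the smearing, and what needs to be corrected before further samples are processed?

The RNA is most likely being degraded during loading or electrophoresis by RNase in the shared tank, buffer or dye. The preparations themselves are intact, as the capillary traces and unchanged Cq values show, and the commercial ladder smears without ever having been through the extraction. The probable source is RNase A from miniprep resuspension buffer, which is very stable and persists on equipment. The original extraction procedure, including the full disruption time, should be kept.

Ideally, reserve a tank, tray and comb for RNA. Otherwise, wash them with detergent, treat with a commercial RNase decontaminant or soak in 3% hydrogen peroxide for 10 to 15 minutes, and rinse thoroughly with RNase-free water. Make both gel and running buffer from fresh stocks in clean vessels, and aliquot new formamide-based RNA loading dye. Autoclaving the communal buffer will not reliably inactivate RNase A.

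Before running more samples, test the cleaned setup with a fresh ladder aliquot and 0.5 to 1 µg of a preparation known to be intact. Heat both in loading dye at 65 to 70 °C for 5 minutes, chill on ice, and run on 1 to 1.2% agarose at about 5 V/cm for 30 to 40 minutes. A sharp ladder and distinct 23S and 16S bands confirm the fix. To identify the source, incubate good RNA for 30 minutes with the old dye, old tank buffer or clean water, and compare them on a separate clean gel.

If smearing persists, check for overheating or incorrectly diluted buffer, either of which can blur every lane. Adding household bleach at about 1% by volume to the agarose before melting gives useful protection against residual RNase for routine integrity checks, while a formaldehyde/MOPS gel is better when accurate sizing matters.

The existing RNA remains suitable for downstream work, apart from any aliquots mixed with communal dye, and capillary electrophoresis can serve as the quality check in the meantime.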